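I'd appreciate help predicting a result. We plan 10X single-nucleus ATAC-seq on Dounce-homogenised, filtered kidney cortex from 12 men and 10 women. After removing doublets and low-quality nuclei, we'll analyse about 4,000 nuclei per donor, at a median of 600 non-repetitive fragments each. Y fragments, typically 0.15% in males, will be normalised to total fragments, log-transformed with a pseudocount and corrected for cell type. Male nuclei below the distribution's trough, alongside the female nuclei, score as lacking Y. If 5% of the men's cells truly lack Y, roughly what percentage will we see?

You will see roughly 45% of male nuclei scored as lacking Y, about nine times the true rate.

The issue is whether a normal nucleus yields enough Y fragments to be recognised. At 600 fragments and 0.15%, it yields only 0.9 on average, so the Poisson chance of seeing none is about 41%. The apparent loss is therefore 5% + (95% × 0.41), or about 44%. Variation in depth will shift that somewhat, with shallow nuclei dropping out most often.

Your distribution may still show a convincing trough, but it will separate zero fragments from one or more. Normal male nuclei with zero counts will sit alongside the female nuclei, and neither normalisation nor cell-type correction can distinguish them from true losses. Only about one in nine calls will be real.

For calls on individual nuclei, you need roughly 3,000 fragments each to bring chance zeros to 1%, and preferably 5,000 or more. Sequence deeper if library complexity allows, or make better libraries, and then apply that minimum.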